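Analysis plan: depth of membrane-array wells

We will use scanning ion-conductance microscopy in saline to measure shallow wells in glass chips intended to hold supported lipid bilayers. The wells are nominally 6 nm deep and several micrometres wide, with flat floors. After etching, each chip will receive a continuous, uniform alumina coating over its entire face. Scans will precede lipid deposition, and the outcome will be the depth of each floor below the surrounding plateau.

We will scan at a single bias and take depth directly as the difference between plateau and floor. Bias-dependent heights arise when the two sides of a step differ in surface charge, as for gel-phase bilayers on bare mica, where even averaging opposite polarities leaves an error. Here both levels are flat alumina in the same solution, so the pipette's standoff is equal on each and cancels. We will level each image on the plateau, exclude pixels near the walls, and report the mean depth without a charge correction.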